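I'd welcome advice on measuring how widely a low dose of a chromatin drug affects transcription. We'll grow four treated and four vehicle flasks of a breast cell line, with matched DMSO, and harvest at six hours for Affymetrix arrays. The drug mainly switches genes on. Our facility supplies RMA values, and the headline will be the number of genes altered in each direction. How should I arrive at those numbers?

Solvent effects would ordinarily head my list, but the matched vehicle takes care of them. The delicate part is counting significant differences when the true ones are heavily tipped to one side. Any procedure that aligns whole distributions has to put that excess somewhere, and it probably ends up as a bias that changes with signal level. Statistical tests can't distinguish a repeatable bias from biology.

Your induced genes supply the excess, and quiet genes with tight replicates are the likeliest to be miscounted. You could announce widespread repression that the drug never caused. RMA values can carry enough intensity-dependent skew to account for most of a long list of small changes, although skew that differs among replicates can also conceal real ones.

Start with M-versus-A plots, since ordinary scatter plots can hide the bends. Compare the group means, and compare each array's log2 values x with a reference r, the probe set's mean trimmed by 25% at each end. For these, M = x − r and A = (x + r)/2. The bulk should lie along zero.

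If it doesn't, exclude control probe sets and choose one rank-invariant set for all eight arrays. Remove the rows with the highest rank variance in four equal instalments, ranking afresh each time, to leave 5,000. Fit a lowess curve f(A) to these for each array, span 0.25, and replace every x with x − f(A). Make sure that the curves track their points and the plots straighten. Then compare the lists before and after, and take your headline counts from the corrected one.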